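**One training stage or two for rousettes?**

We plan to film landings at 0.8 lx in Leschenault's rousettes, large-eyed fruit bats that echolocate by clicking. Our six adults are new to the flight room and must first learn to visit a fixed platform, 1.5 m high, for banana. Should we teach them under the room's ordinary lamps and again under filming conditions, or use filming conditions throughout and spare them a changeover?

**Best answer**

Your second option assumes that the setting in which an animal can do a job is also one in which it can discover the job. But a beginner often needs much more information than a veteran. It has to survey the space and work out what pays, whereas a practised animal can get by on memory and a few nearby cues.

For your bats, the missing information could be a view of the platform from across the room, since sight reaches farther than sonar. You might lose weeks and then decide that they can't land at 0.8 lx, when they simply never learned where to go.

I'd use two stages. Naive Egyptian fruit bats can fail to learn a perch's location in near darkness, yet manage there after lit training, probably because they memorise the layout by eye. In your species that is only a suspicion, which comparing lit and dim starters would check. Borrowing the Egyptian fruit bat procedure, fix the platform in its final position, light the room to about 28 lx, and let them find the banana in free flight. Then release them from varied spots until each reaches 80% success on two consecutive days. Drop to 0.8 lx, moving nothing, and retrain to that standard before filming.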